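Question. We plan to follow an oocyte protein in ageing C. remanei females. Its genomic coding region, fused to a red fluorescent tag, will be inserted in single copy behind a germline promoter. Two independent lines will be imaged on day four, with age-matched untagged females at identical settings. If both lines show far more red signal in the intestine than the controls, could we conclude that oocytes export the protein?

Model answer. Autofluorescence is the first worry, but the matched untagged females account for it.

The inference of transport rests on a label having only one possible origin. Exclusivity established in one context often fails in another, and the target then receives credit for something else's signal. Primers thought specific to one diatom genus, for example, also amplify a different genus in Arctic water, inflating species counts.

Here the promoter is trusted although native introns accompany it. If the intestine makes the protein itself, we would be inventing an export pathway.

In C. elegans, a single-copy germline-promoter transgene encoding an oocyte protein can be expressed in the intestine as well, possibly because its introns contain sites for gut GATA factors. In C. remanei this remains a suspicion, but the prediction must cover the whole construct, and the gut signal needs testing. Look for transgene RNA in intestinal cells, where its presence would point to local production. Then compare a version with mutated GATA sites or synthetic introns at the same locus. If the signal persists, examine the promoter, untranslated regions and insertion site before proposing export.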